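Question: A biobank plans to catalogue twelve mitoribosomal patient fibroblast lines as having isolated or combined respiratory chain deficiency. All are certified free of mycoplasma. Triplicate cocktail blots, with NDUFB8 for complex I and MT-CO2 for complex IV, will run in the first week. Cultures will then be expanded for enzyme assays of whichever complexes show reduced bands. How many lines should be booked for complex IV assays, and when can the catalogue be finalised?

Model answer: Contamination is the familiar worry in metabolic work on banked cells, but the mycoplasma certification addresses it.

The weakness is that a partial indicator controls admission to the definitive test. Where success has several requirements, samples that meet the visible one and fail another are never examined again. Pseudomonas colonies, for example, can clear milk agar with one enzyme while lacking a second needed to live on milk protein. Retesting only colonies without halos would never uncover them.

The biobank's gatekeeper is MT-CO2. Although made by mitoribosomes, it can remain at control levels in these disorders while complex IV activity is reduced. A line with that pattern and low NDUFB8 would be distributed as a model of isolated complex I deficiency. Triplicate blots would merely repeat the error, and since its frequency is unknown, no numerical correction is possible.

Book all twelve lines, plus controls, and begin expansion in the first week. Add a separate membrane for nuclear-encoded COX4 to each blot run. Finalise entries only after the enzyme results arrive, listing complex IV as deficient when activity is below the reference range, and as spared only when activity and several subunits are normal.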